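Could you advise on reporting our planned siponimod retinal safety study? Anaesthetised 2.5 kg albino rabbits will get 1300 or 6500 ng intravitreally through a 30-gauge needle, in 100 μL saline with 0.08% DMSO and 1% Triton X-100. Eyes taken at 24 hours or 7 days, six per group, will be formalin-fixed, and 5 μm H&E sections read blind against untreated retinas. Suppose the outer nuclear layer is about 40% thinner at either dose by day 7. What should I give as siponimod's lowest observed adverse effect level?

Consider what the retina meets after your injection. The 100 μL bolus contains about 1 mg of Triton X-100, against only 1.3 or 6.5 μg of siponimod. In the first minutes, tissue near the bolus may see concentrations approaching those in a lysis buffer. Even after mixing through roughly 1.5 mL of vitreous, Triton is about 0.06%, or 1 mM. That is around four times its critical micelle concentration and close to what you would use to permeabilise cells deliberately.

Over the next hours, with no rinse to remove it, detergent enters Müller cell endfeet and neuronal membranes and works towards the membrane-rich photoreceptors. Binding to protein and lipid would have to reduce exposure roughly tenfold to make it tolerable, and much of the available lipid is the retina itself. Injured cells leak and die, and by day 7 their clearance can leave a thinner outer nuclear layer. Equal loss across a fivefold drug range fits this well, because both groups receive the same detergent dose. A saturated drug effect is possible, but less likely.

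The retina also experiences a brief pressure rise and a trace of DMSO, about 0.005% after mixing. Neither is likely to remove 40% of that layer. Your untreated retinas experience none of these exposures, however, so the comparison cannot separate drug from vehicle or injection.

You cannot assign siponimod a lowest observed adverse effect level from this design, and should not report 1300 ng as one. Report that both Triton-containing formulations caused about 40% thinning, probably through the vehicle, with the drug's contribution undetermined. That would not establish either dose as safe. Since the study is still planned, replace Triton with an ocularly tolerated vehicle, such as dilute polysorbate 80, confirm that the drug stays dissolved, and include vehicle-injected eyes at both time points.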